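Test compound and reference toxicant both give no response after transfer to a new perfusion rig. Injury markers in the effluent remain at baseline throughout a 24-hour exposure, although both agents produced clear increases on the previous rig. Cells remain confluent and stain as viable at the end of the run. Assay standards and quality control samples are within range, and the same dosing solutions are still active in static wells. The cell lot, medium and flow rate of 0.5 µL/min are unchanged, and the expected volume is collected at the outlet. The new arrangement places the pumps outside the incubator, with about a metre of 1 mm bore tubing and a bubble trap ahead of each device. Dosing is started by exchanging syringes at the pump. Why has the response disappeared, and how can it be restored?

The dose has almost certainly not reached the cells. A metre of 1 mm bore tubing holds about 785 µL, which takes 26 hours to clear at 0.5 µL/min, before counting the bubble trap. Only 720 µL is delivered in 24 hours, so after a syringe exchange the cells receive essentially the old medium, while the outlet volume looks normal.

To restore the response, prime the tubing and trap with dosing solution up to the device inlet. Use a valve just before the device to send about three system volumes to waste, so the fast flush does not shear the cells, then resume 0.5 µL/min. Treat vehicle controls identically. Alternatively, swap in a prefilled line, joining liquid to liquid to exclude air. Changing to 0.25 mm bore tubing cuts the line volume to about 49 µL, or 100 minutes, although the trap may then dominate the delay.

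Confirm the timing by running dye through a cell-free device at the working flow rate. Count exposure from arrival at the device, and allow for the outlet tubing when timing effluent samples.

If the response stays weak after priming, measure compound concentration at the device inlet. A shortfall suggests sorption to the new tubing or trap, or degradation in transit, which calls for shorter PTFE or FEP lines and a smaller trap.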